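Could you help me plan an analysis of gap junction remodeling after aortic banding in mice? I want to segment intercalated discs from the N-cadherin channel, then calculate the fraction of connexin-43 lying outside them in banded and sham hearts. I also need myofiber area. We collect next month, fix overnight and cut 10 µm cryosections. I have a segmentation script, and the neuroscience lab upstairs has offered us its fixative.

The usual approach is to take an available fixative and tune the threshold afterward, but faint discs drop out of the mask, so their connexin-43 gets counted as displaced. Overnight paraformaldehyde (PFA) invites this error, as do the acidified glyoxal mixtures used for brain. Just 0.8% acetic acid can reduce N-cadherin contrast severalfold. The 9% glyoxal/8% acetic acid mixture can also take roughly a third off the area that fibers occupy.

1. Make 3% glyoxal from 7.5 mL of 40% stock and 92.5 mL PBS. Omit acid and ethanol, and note the pH.
2. Perfuse with PBS followed by this fixative, then immerse overnight at 4°C. Treat both groups identically.
3. Because supporting data are sparse, pilot this against brief and overnight PFA. Compare peak-to-valley intensity ratios across discs, and inspect eosin sections for widened gaps.
4. Confirm in sham hearts that the masks capture whole discs, with connexin-43 next to N-cadherin.
5. Only then lock your settings, and divide connexin-43 intensity outside a slightly expanded disc mask by total connexin-43 intensity for each animal.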